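In mouse embryonic fibroblasts expressing ectopic IL-10 receptors and LC3B, internalised IL-10RB barely overlaps with LC3 after IL-10 alone. Bafilomycin A1 pretreatment makes the overlap substantial with full-length ATG16L1, and lower without its WD40 domain. If you compare ATG16L1 genotypes by microscopy using ligand alone, you will have little signal to compare.

A likely explanation is that the encounters are brief and bafilomycin prolongs them by slowing trafficking. Alternatively, the drug may create overlap by trapping receptor and LC3 in stalled compartments. Either way, report the result as "overlap under bafilomycin". Do not rule out the drug just because a readout depends on the WD40 domain. This one persists under bafilomycin, although why is unknown.

The best dose and timing are not established, so check that your conditions separate full-length from WD40-deleted controls before ranking variants. First try 75–100 nM bafilomycin for one to two hours, then 50 ng/ml IL-10 for 30 minutes with the drug still present. One way to detect LC3 is to express LC3B ectopically and fix in 100% methanol at −20°C for five minutes before antibody staining.

WD40-deleted fibroblasts have fewer early receptor vesicles with or without bafilomycin, so lower overlap need not mean an LC3-specific defect. For each cell, score the fraction of receptor vesicles that are LC3-positive and report the total vesicle count alongside it. Shift one channel to estimate chance overlap, and include a drug-only sample. If the drug alone gives as many LC3-positive receptor vesicles per cell as drug plus IL-10, do not attribute the overlap to the ligand. Once the controls separate, express each variant as (variant − deletion)/(full-length − deletion).

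Overexpressed IL-10RB also overlaps with GFP-LC3 in bafilomycin-treated HeLa cells, without added IL-10. For endogenous proteins, macrophages or other receptors, the benefit is not established, so first compare ligand alone, drug alone and both in the two controls. Use the drug if only the combination separates them.

Omit bafilomycin for overexpressed IL-2Rγ, which overlaps with LC3 without it, and for overexpressed IL-33R, which overlaps poorly either way. Also omit it when you want to know how much overlap exists in unperturbed cells.

To compare IL-10RB/LC3 overlap across ATG16L1 genotypes in engineered fibroblasts, pretreat every line with bafilomycin, then add IL-10.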